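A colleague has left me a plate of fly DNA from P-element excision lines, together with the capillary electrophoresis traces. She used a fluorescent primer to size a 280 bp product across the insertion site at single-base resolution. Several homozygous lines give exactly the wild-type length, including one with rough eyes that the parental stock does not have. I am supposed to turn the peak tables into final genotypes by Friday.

Single-base resolution only helps between the primers. These chromosomes could have a few bases added or missing 1 to 2 kb away and give identical peaks. How often that occurs is unknown, so I have to check. For the rough-eyed line and any line I want to call precise, I will sequence overlapping products spanning the full gene, its promoter and at least 2 kb in both directions. I will compare them with the parental chromosome and confirm differences from a new PCR. Until then, the genotypes are provisional and the eye defect is unexplained.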